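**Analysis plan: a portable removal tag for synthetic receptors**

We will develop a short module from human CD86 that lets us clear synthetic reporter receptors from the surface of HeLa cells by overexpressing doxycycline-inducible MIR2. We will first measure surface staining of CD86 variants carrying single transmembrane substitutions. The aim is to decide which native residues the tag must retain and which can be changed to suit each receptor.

**Primary comparison.** Requirements will be judged against a whole-segment replacement. Some single substitutions make CD86 strongly resistant to MIR2 in these cells although an all-valine segment remains fully susceptible, so the scan alone would overstate what the tag must retain. We will replace the 19 residues between W248 and W268 with valines, keep both flanks, and compare this construct with wild type and one resistant mutant.

**Coverage and control.** The scan will extend five residues outside the membrane and three inside, covering extracellular D244, on which MIR2 depends. A stop at W270 will provide an anchored, resistant control lacking the ubiquitin-accepting tail.

**Measurement.** Each line will spend two days with or without 500 ng/ml doxycycline before flow cytometry. With P, M and B denoting the geometric mean fluorescence of induced, uninduced and untransduced cells, susceptibility will be 1 − (log P − log B)/(log M − log B).

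**Decision rules.**

1. If polyvaline is susceptible, as expected, no residue that it changes will be classed as required, even if hits share a helical face.
2. If it reaches the surface but resists, we will confirm that another ligase acts on it and reintroduce candidate residues. Recovery of even about a sixth of wild-type downregulation will merit follow-up.
3. If it expresses poorly, we will change scaffold without inferring anything about recognition.
4. Hits at native valines will stay unresolved by this comparison. We will approach them first with polyleucine, whose suitability is still unknown.

**Tag selection.** The effect of a substitution depends on its neighbors, so dispensable positions will not be treated as freely changeable. Candidate tags will keep the D244 region, a ubiquitin-accepting tail and a complete transmembrane segment that scored as susceptible. We will fit each to the intended receptor and advance those that reach the surface and are cleared on induction.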